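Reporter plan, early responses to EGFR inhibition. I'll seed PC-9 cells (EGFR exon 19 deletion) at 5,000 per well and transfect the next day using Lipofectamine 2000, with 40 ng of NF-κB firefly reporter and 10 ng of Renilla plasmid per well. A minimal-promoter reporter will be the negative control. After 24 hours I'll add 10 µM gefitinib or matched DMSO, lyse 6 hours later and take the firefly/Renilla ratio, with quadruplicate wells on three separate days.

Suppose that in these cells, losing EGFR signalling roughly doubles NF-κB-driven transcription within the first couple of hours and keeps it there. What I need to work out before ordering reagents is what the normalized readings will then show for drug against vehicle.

The firefly/Renilla ratio should be clearly higher with gefitinib, at roughly 1.5 to 1.8 times vehicle, while the minimal-promoter control stays about level.

The reading will fall somewhat short of twofold because luciferase protein lags behind transcription. Both groups start with the same pool of enzyme, built up over the previous day. With a firefly half-life of roughly three to four hours, four to five hours of doubled transcription carries the signal a little over halfway to its new level. A destabilized luciferase would get closer to twofold. Renilla corrects for transfection and cell number, and six hours is too early for much of the apoptosis gefitinib causes in PC-9.

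Could an off-target action change this? These cells respond to tens of nanomolar gefitinib, so 10 µM will shut EGFR down quickly and also reach some other kinases, including RIPK2, which can signal to NF-κB. But to erase the rise, such a target would have to sustain much of the NF-κB activity in these wells. RIPK2 mainly relays sensing of bacterial peptidoglycan, which I'm not adding, and EGFR is the dominant driver in this line. I have no good reason to expect a second effect large enough to rival the doubling within six hours.

Quadruplicate wells on three days should resolve an increase of this size, comparing drug with vehicle within each day. I'll order the reagents as planned.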